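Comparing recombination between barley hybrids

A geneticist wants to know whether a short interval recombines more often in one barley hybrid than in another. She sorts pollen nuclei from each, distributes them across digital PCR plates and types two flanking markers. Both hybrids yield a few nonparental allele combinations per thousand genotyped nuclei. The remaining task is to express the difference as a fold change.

A frequency of a few per thousand is low enough for typing errors to supply much of it. Dividing the raw rates would compare crossovers plus artifacts, and a shared error rate compresses a real difference toward one.

To measure the artifacts, combine pollen from the two inbred parents of each cross and process it alongside the hybrid. Neither parent can produce a recombinant between these markers, so every such call is false. Reject probes with overlapping allele clusters, and keep loading equal across samples, starting at 1,000–2,000 nuclei per 26,000-partition well.

Divide recombinant calls by genotyped nuclei to obtain the hybrid rates, H1 and H2, and their matching mixture rates, B1 and B2. The corrected fold change is (H1 − B1)/(H2 − B2). Present it beside H1/H2, with uncertainty propagated from every count. If H2 is indistinguishable from B2, the data cannot support a stable ratio.

This practice comes from rice, and experience varies among laboratories. Check it in barley against individually genotyped F2 plants, each representing two meioses.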